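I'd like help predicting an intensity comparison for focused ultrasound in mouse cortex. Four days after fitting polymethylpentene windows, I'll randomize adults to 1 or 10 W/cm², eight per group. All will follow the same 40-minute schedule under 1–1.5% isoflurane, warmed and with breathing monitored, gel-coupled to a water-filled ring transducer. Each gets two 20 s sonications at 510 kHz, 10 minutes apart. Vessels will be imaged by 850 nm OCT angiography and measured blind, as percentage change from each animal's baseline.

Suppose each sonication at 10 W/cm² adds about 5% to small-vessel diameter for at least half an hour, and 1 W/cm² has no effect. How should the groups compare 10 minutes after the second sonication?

I'll start with the timing. At the final scan, the first sonication is about 20 minutes old and the second is 10 minutes old. Both fall within the stated half hour, so both increments should be present, giving 1.05 × 1.05, or about 10% above baseline.

My first concern is isoflurane, which dilates cerebral vessels and can cause drift over 40 minutes. Both groups share the schedule, however, with warming and breathing monitored, so drift should move them together, as should any cooling from the coupling water. To erase the contrast, anaesthesia would have to use up nearly all the dilatory reserve. Vessels normally remain responsive at 1–1.5%, and the supposed effect is modest.

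I also wonder how faithfully OCT angiography will report the change. Ten percent of a 15 µm vessel is only 1.5 µm, which is below the likely optical resolution. Still, widths averaged over many matched segments can reveal shifts smaller than the blur. With roughly 7 µm of blur, that vessel would appear about 8% wider, while increased flow could nudge the apparent width upward. That could alter the exact figure, particularly for capillaries, but it shouldn't remove the separation.

I therefore expect small vessels in the 10 W/cm² group to be about 10% above baseline and those in the 1 W/cm² group to be near zero. Any shared drift would shift both, leaving a difference of roughly 10 percentage points, about twice that after the first sonication.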